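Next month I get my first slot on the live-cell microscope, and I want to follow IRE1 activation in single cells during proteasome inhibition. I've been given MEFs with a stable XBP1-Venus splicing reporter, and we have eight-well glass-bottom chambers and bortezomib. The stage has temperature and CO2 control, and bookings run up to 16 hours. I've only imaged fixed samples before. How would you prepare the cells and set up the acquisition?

I'd run 16 hours of widefield imaging with a 20x objective, taking three or four fields per well every 10 to 15 minutes. Seed about 5,000 to 8,000 cells per fibronectin-coated well two days ahead, aiming for 50% confluence. Avoid seeding on the day, since spreading can itself trigger Xbp1 splicing in some lines and could raise your baseline. The evening before, change to 300 µl of phenol red-free complete medium. For tracking, add a far-red DNA dye at the lowest usable concentration.

Use duplicate wells of DMSO, 10 nM bortezomib, 100 nM bortezomib and 300 nM thapsigargin, after checking doses and timing in a plate pilot. Allow 30 to 60 minutes on the humidified stage at 37°C and 5% CO2, record three baseline frames, then gently add 100 µl of warm 4x drug.

Use hardware autofocus, YFP filters, low illumination, 2x2 binning and 100 to 300 ms exposures. Set exposure on cells given thapsigargin beforehand, leaving headroom. If vehicle cells round up or stop dividing, reduce the light.

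Bortezomib can raise fluorescence simply by stabilising the reporter, and may induce little splicing. Check endogenous Xbp1 by RT-PCR in parallel, and consider giving one well at each dose an IRE1 inhibitor such as 4µ8C. Venus lags splicing by hours and persists, so it reports onset better than shutoff.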